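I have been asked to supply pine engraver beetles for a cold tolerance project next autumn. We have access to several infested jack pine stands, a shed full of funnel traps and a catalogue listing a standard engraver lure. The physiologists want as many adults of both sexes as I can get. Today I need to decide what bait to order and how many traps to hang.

Whose beetles was that catalogue lure designed for? Bark beetle pheromones can vary geographically, and a mismatch could cost me most of my catch. In eastern spruce beetles, a locally matched blend lacking the classic component, frontalin, can catch several times as many as the regional product. That evidence is narrow, so I must check my own species.

First I'll find or measure what engravers here emit and build blends to match, even if a famous ingredient drops out. I'll include the same blend with and without that ingredient, since only that pairing isolates its effect.

These go against the commercial lure in ten randomized complete blocks, with traps at least 15 m apart and any host odours held constant. If I lose a sample, that date goes for the entire block. I'll fit a Poisson mixed model to trap totals, count ~ lure + (1 | block), check overdispersion, then run a likelihood ratio test and Tukey contrasts.

The bulk order can wait. Trap numbers will be my target per sex divided by the per-trap catch of the scarcer sex, counting only confirmed pine engravers.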